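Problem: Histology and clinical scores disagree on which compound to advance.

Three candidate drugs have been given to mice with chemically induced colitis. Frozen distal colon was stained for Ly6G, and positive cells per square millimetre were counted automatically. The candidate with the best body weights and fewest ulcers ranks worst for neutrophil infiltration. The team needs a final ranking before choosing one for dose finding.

Likely cause: The score includes surviving epithelium. Mouse distal colonocytes express Ly6G strongly even in health, while proximal epithelium shows little or none. A drug that preserves the lining can therefore appear to attract neutrophils. Isotype controls and higher thresholds cannot remove real expression, and baseline subtraction fails because these cells can expand with inflammation or disappear with ulceration.

Remedy: Recount before ranking. The new stain and the exclusion of epithelium matter most.

1. Stain spare sections for neutrophil elastase, EpCAM and DAPI. Myeloperoxidase can replace elastase, but it also labels some monocytes. Do not depend on S100A8 or lipocalin-2 alone, as inflamed epithelium can make both.
2. Test the panel on healthy proximal, healthy distal and inflamed colon. Include Ly6G to learn whether your clone and fixation reveal the epithelial signal.
3. Compare sections taken at the same distance from the anus in all groups.
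4. Assign epithelial cells first. Accept as neutrophils only EpCAM-negative, elastase-positive cells, and verify lobed or ring-shaped nuclei in a subset.
5. Count neutrophils in crypt abscesses and within the epithelium by eye, because adjacent signals overlap. If restaining is impossible, confine automated Ly6G counts to the lamina propria and submucosa.
6. Divide each mouse's neutrophil total by the length of muscularis mucosae examined. Oedema inflates area, so an area-based score would distort the comparison between drugs.

Verification: Healthy distal tissue should score almost zero. Unbroken rows of counted cells along the surface or crypts suggest that colonocytes are still getting through. In figure legends, attribute such Ly6G staining to distal colonocytes.

This procedure has not been benchmarked, and the size of the imaging error is unknown, so compare some fields with manual counts. Then rank the compounds using the corrected values alongside the clinical scores.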